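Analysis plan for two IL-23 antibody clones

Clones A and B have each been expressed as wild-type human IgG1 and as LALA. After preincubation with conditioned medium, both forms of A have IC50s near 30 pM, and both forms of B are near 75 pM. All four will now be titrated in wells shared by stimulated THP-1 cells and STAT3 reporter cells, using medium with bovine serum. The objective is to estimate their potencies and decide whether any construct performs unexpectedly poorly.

**Expected values.** Wild-type A and B are predicted to remain near 30 and 75 pM. Their LALA forms are predicted near 300 and 750 pM, with planning ranges of 150-600 and 375-1,500 pM. A LALA shift of 5-20 times will not by itself indicate a defective construct, and the wild types will not be required to beat their baselines.

**Rationale.** Sustained secretion close to the reporters appears to raise the amount of antibody needed. Capture on producer CD64 roughly restores wild-type potency. Using LALA as an unchanged reference would overlook the harder conditions and could set all four predictions about tenfold too low.

**Data collection.** Conditioned-medium baselines will be repeated with the same reporter readout. Each construct will be tested at twelve threefold dilutions from 150 nM, which is 100 times the highest planning value. THP-1 cells will receive 10 ng/mL IFNγ overnight, followed by confirmation of CD64. Each well of a 96-well plate will hold 250,000 producers and 20,000 reporters, with antibody and 8 µg/mL R848 added simultaneously. An antibody-free time course will locate the peak for reading, provisionally 16 hours.

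**Estimation.** Four-parameter fits will be accepted only when both plateaus are present. Log IC50s will be averaged over independent experiments. The primary outcome is each construct's co-culture IC50 divided by its own baseline. The LALA-to-wild-type ratio will accompany it, because that ratio alone cannot distinguish a wild-type gain from a LALA loss.

**Mechanistic checks.** Within each clone, potency should follow the Fc in co-culture only. IL-23 transcripts will be measured to detect changes in production. If CD64 is responsible, blocking it should move wild-type IC50s toward the LALA values.

**Limitations.** Support for the predictions is narrow and the mechanism is unconfirmed, so measured curves will take precedence. Competing human IgG could reduce the difference, and no clinical advantage will be inferred.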